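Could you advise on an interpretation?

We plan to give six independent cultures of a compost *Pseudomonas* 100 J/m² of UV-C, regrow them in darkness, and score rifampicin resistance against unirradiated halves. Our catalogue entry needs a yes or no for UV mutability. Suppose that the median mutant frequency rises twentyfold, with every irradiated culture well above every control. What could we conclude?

A lone, heavy treatment always makes me ask whether it lies past the peak of the response, where pushing harder returns less. In pseudomonads, 100 J/m² can shrink or erase induction seen at 5 J/m², probably by killing potential mutants. That is why a negative at your dose would be weak evidence against mutability or the polymerase Pol V.

To mislead you, though, this effect would have to turn a yes into a no. You are supposing a clear positive, and an understated yes is still a yes. Lower doses could not change your entry. Apply the usual rank-based test, and record the isolate as UV-mutable, with twentyfold induction at 100 J/m².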